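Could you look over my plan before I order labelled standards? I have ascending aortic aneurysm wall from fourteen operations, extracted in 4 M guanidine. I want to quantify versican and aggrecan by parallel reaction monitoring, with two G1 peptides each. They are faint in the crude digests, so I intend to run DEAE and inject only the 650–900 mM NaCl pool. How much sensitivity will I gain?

You will probably lose sensitivity. Aneurysm wall contains abundant cleaved G1, which lacks glycosaminoglycans and elutes before your pool. That loss outweighs the modest, roughly threefold, overall proteoglycan enrichment.

Quantify G1 in the crude digests. For chain-bearing forms, test C-terminal G3 peptides alongside G1 in the pool. G3 tends to rise there, so keep the domains separate, since a protein total can conceal both shifts.

The evidence is too thin to predict your particular peptides' losses. Before ordering standards, inject equal peptide amounts of extract and pool from a few patients and compare each peptide.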